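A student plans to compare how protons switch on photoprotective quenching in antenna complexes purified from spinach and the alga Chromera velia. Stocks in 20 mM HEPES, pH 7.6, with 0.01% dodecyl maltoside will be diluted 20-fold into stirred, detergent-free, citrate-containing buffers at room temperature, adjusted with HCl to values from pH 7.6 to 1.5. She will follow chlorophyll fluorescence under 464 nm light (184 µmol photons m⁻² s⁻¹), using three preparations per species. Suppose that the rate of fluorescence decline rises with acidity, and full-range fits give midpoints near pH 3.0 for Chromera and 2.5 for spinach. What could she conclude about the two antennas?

My first thought is about where those midpoints sit. An illuminated thylakoid lumen reaches roughly pH 5.5 to 6.5, perhaps 5 under stress. Midpoints of 3.0 and 2.5 mean at least a hundred times more protons than that, so I need to ask what else dims chlorophyll there.

Acid unfolds antenna proteins and strips magnesium from chlorophyll, producing pheophytin. Both can lower the recorded fluorescence, and both speed up as pH falls. To spoil the fit, damage need only dominate the most acidic points, since those set the apparent plateau and therefore the midpoint. At pH 1.5 to 3 and room temperature, I expect substantial damage within seconds to minutes. The two antennas also differ in pigments and structure, so they could easily differ in acid stability by half a unit.

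I also notice that dilution leaves 0.0005% dodecyl maltoside, far below its critical micelle concentration of roughly 0.009%. The complexes will aggregate and quench somewhat even at pH 7.6. That is a normal part of this assay, and it doesn't invalidate mild-pH measurements, but it means the rates partly reflect how readily each protein aggregates.

So I think she could conclude only that the Chromera preparation loses fluorescence at somewhat milder acidity under these conditions. The midpoints most likely reflect acid damage mixed with aggregation, and they would not show that Chromera has a more sensitive photoprotective switch. I would have her sample closely from pH 7.6 to about 4.5, then test recovery at each pH by neutralizing and restoring detergent. Absorption spectra should reveal pheophytin through a weakened red band and new absorption near 410 and 535 nm. She should compare only the reversible quenching in spectrally intact samples, and report rates at matched pH if that range gives no plateau.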